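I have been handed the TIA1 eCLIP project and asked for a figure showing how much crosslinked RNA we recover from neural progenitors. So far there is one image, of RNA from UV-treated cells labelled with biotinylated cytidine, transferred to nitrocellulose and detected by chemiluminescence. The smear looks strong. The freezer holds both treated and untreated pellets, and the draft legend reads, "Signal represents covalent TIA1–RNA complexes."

I can't support that legend from one lane. Some nitrocellulose holds on to RNA that was never crosslinked, so perhaps a tenth of this smear, possibly a fifth or more, could appear without UV. Those expectations rest on few products, so I need our own number.

I'll immunoprecipitate from equal amounts of treated and untreated cells, label both, and run them together onto our library membrane. At one unsaturated exposure, I'll measure the region we would excise in each lane, subtract local background, and divide treated by untreated. The reciprocal approximates the UV-independent share.

Below a ratio of about five, which is only a guide, I'll split the samples across two products. If the untreated signal drops on the second, the membrane is implicated. Two faint lanes would suggest poor crosslinking or recovery.

Our membrane's low RNA contamination doesn't settle this, since a cleaner product can retain more sample RNA. Still, such background usually leaves input-normalized enrichment much the same, so I'd compare libraries across membranes before discarding anything. The legend should say "enriched for crosslinked RNA."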